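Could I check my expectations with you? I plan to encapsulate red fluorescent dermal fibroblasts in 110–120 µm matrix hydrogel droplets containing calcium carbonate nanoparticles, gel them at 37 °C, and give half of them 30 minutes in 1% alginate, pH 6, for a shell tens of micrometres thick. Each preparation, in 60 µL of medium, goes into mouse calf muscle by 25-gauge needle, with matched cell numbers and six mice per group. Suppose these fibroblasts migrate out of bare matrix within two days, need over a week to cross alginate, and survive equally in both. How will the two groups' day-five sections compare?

Day five falls after the two days needed to leave bare matrix and before the week or more needed to cross alginate. With equal survival, the groups should differ in cell location, provided the shells stay intact.

The first threat is stripping in the needle. Ordinary injection suits liquids and single-cell suspensions, and relies on particles being smaller than the bore and tolerant of brief shear. These capsules are much larger than cells, at roughly 150–200 µm, but still fit a typical 25-gauge bore of about 260 µm, and they can deform. Delivering 60 µL of medium over five to ten seconds gives a wall shear stress of roughly 5 Pa. Crowding would raise that, but calcium alginate generally withstands stresses in the kilopascal range. Occasional capsules may tear, whereas erasing the contrast would require most to fail.

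The second threat is weakening of the shell as its calcium exchanges for sodium. Interstitial fluid, however, contains a little over 1 mM free calcium, which helps maintain the crosslinks, and calcium alginate usually persists in tissue for weeks. Widespread loss by day five is unlikely.

The bare-droplet sections should therefore show red fibroblasts that have left their matrix and spread among the muscle fibres near the injection site. The coated-droplet sections should show most red cells still in compact, rounded clusters about the size of the original cores, separated from the muscle by alginate, with a few escapees from damaged capsules. Total surviving cell numbers should be broadly similar, although the confined clusters may look brighter because their cells are concentrated.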